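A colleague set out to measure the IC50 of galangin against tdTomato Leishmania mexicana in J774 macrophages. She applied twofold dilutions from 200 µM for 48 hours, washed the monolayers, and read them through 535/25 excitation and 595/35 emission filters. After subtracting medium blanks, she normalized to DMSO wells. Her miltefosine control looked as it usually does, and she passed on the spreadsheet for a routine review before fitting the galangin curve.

**Review:** These readings cannot establish the IC50. Galangin is a flavonol aglycone, and from a few tens of micromolar it can raise the red signal of macrophage cultures. The probable, though unproven, source is compound associated with the cells. Her washes may not have removed it, and medium blanks cannot represent it. The spreadsheet would score that light as living parasites and understate inhibition.

The essential change is to count stained amastigotes. She should rerun the experiment with chamber slides infected and treated alongside the plate, first checking her endpoint against an untreated time course, since signal may drop after day two of infection. After fixation and Diff-Quik staining, she should examine 200–500 macrophages per culture under oil immersion. The infection index is the percentage infected multiplied by the mean number of amastigotes per infected cell. Inhibition equals 100 × (1 − treated index/vehicle index), and nonlinear regression of those values gives the IC50 to report.

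The new plate also needs uninfected macrophages, treated and washed, at each concentration. Available cutoffs rest on too little evidence to borrow. She should exclude any dose where these cells exceed the scatter of vehicle controls, or where infected wells grow brighter with more galangin. At the remaining doses, background-corrected readings give inhibition as 100 × (1 − treated signal/vehicle signal). Unless those points fall on both sides of 50%, she should report them without a fit. Subtracting dose-matched cell blanks might recover more points, but only agreement with counts would justify it.

Miltefosine belongs on both slides and plate. Matching results will show that the reporter works, while leaving galangin interference an open question.

Finally, she should measure macrophage toxicity over the same treatment period and report CC50/IC50. Galangin can harm host cells at roughly the concentrations that reduce infection, so a falling count alone does not demonstrate selective activity.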